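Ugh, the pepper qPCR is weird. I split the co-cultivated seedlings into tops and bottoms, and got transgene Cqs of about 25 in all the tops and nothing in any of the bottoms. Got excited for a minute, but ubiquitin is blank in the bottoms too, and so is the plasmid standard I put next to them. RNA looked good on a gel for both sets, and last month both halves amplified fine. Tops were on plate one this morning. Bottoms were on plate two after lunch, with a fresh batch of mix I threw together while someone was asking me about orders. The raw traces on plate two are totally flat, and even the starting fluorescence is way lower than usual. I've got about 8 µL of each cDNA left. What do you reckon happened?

My money's on the after-lunch mix. The plasmid standard failed too, and it doesn't depend on your RNA or reverse transcription, so plate two tells you nothing about the bottoms yet. Their cDNA is probably fine.

The low starting fluorescence is the best clue, because it suggests the dye was missing or very dilute. Most likely the 2x master mix got left out, or water went in instead. If you add SYBR or a probe separately, suspect that. Missing primers or polymerase would also give flat traces, but usually with a fairly normal baseline.

The other contender is the run setup, such as the wrong channel or read step. Compare the two run files first, since that costs nothing, and check the raw ROX signal if your mix contains it. Normal settings with low ROX point to missing master mix. Look at the well volumes too, if you still have the plate. If only the dye or detection failed, a few wells run on a gel will show product, whereas no band fits missing master mix.

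Don't spend any bottom cDNA until the assay works again. Make fresh mix and run the plasmid standard, a no-template control and some spare cDNA for ubiquitin, perhaps last month's. If that is still flat, try an unopened master mix and fresh primer dilutions, then another machine.

Once it works, rerun tops and bottoms together, so that tissue isn't confounded with plate. Diluting 4 µL of each cDNA to 16 µL gives enough for both genes in triplicate at 2 µL per well and leaves half in reserve. If you previously used that volume neat, it costs about two cycles, which is fine at Cq 25. You can always make more from the RNA.

Include no-RT controls as well, because leftover Agrobacterium DNA in co-cultivated seedlings can easily give a transgene Cq of 25. I'd hold off celebrating the tops until those are clean.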